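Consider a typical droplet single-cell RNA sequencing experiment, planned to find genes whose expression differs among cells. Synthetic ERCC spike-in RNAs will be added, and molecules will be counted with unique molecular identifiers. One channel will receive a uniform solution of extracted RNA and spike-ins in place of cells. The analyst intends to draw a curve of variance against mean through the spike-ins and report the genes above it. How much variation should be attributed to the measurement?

That report could omit truly variable genes. In some droplet RNA-solution controls, ERCC spike-ins are noisier than the sample's genes, which are nearly Poisson (variance equals mean) after allowing for droplet totals. A curve through such spike-ins overstates technical noise. Results differ between labs, so examine the control channel first.

Begin with each droplet's total gene count N_i, excluding spike-ins, because unequal totals explain most apparent excess in raw control counts. For every gene or spike-in with counts k_i across n droplets, calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Plot V/M against mean count μ, comparing both groups at matched counts.

If both lie near 1, adopt V = M as the baseline. If only spike-ins lie higher, exclude them and adopt the same baseline. If genes clearly exceed 1, fit V/M = 1 + φμ to genes alone, with φ measuring extra noise.

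A student might ask, "What makes spike-ins noisier, and would knowing change the procedure?" The cause is unsettled, but the procedure measures the genes' noise directly and needs no explanation. Use the baseline your control genes support.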